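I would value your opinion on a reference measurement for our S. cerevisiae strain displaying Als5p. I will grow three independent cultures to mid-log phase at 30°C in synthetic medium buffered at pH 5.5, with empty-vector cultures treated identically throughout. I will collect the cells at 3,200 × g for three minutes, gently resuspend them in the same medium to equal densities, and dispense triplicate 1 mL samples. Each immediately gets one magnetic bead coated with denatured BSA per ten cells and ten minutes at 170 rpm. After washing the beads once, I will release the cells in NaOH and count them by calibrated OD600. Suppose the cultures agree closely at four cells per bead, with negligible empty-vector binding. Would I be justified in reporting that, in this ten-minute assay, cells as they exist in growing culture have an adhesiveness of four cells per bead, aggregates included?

Your count itself should be sound. Negligible empty-vector binding makes carryover after a single wash, or background from the beads, a small concern, and it ties the signal to Als5p. Four cells per bead is 40% of those offered, so you have not exhausted the supply. Cells attached through other cells are covered by your wording, and buffering limits any drift in pH.

The harder part is the phrase "as they exist in growing culture." Are the cells that meet the beads still in that state? Keeping the same medium and assaying immediately leave little opportunity for expression to change. However, they have just been packed together at 3,200 × g and then separated again, and Als5p responds to force. Pulling on it can expose its amyloid-forming segment, allowing the molecules to cluster into surface patches that bind more strongly. That needs no new protein. Even gentle resuspension has to pull on the contacts that sticky cells made in the pellet, and adding beads immediately gives any clusters little time to relax.

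If that happens, more cells will hold on to the beads and to each other, and any clumps surviving from the pellet will add to the count. Four per bead would then overstate the adhesiveness of the growing cells. Your three cultures would still agree, because all had the same spin, and the empty-vector cells would still give nothing, because they have no Als5p to activate. Shaking at 170 rpm applies force too, but that belongs to the assay you are declaring, whereas pelleting may alter the cells before it begins.

I cannot tell you whether this particular spin has a large effect, but it is plausible enough that I would not use your sentence yet. Split each culture, assay one portion without pelleting, and process the other as planned, matching the final densities by dilution. If they agree, report four cells per bead as you propose. If they differ, use the unspun value as your reference for growing culture.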